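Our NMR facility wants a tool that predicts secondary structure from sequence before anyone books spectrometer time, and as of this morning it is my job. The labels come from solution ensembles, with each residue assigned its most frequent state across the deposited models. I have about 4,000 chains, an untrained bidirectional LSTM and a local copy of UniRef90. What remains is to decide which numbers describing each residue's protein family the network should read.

I need features that describe this particular chain. PSI-BLAST reaches more distant relatives with each iteration, but their helices and loops need not line up with mine, however the labels were measured. That is probably why prediction tends to deteriorate as rounds accumulate. Taking only the usual third profile could cost me between one and two points compared with keeping the first two together.

So I'll search each full sequence using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, write the matrices with `-out_ascii_pssm`, and leave room for thousands of hits. The last-round flag matters because the saved profile otherwise trails the search by a round. Each residue gets 20 log-odds from round 1, another 20 from round 2, and its one-hot identity. I'll skip the sigmoid, which makes high scores look alike, though I expect only a slight benefit from that.

The evidence is mixed across groups, and an LSTM may respond differently from a convolutional model. Before committing, I'll compare the pair with each of the first three rounds alone, and both scalings, using validation chains and several seeds.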